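A tool applied to living cells can change what it reports. A genetic line that labels fly neurons can apparently stunt their branches, possibly by harming them. Examining more brains only makes the wrong length more precise, because any bias shared by all replicates survives averaging.

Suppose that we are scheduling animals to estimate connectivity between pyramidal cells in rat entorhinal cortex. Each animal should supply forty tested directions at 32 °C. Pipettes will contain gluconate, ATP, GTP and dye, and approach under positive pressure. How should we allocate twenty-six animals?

All our replicates would share one exposure, so their agreement couldn't reveal its effects. Read pipette solution for genetic line, and detected connections for branch length. We might spend every animal refining an underestimate.

Why suspect that direction? In rat CA3, clean paired recordings can give 1% or less, whereas nucleotide-free pipettes or voltage imaging give 4–5%. Spilled ATP and GTP are a possible cause. Whether entorhinal synapses behave similarly needs testing before we attribute scarcity to biology or cut axons.

So divide each animal's slices between standard and ATP/GTP-free solutions, interleaving them and monitoring rundown. That provides about 500 directions each, roughly enough to distinguish 1% from 4%. Calculate the ratio of rates with an interval allowing for clustering by animal, and don't borrow a correction from CA3.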